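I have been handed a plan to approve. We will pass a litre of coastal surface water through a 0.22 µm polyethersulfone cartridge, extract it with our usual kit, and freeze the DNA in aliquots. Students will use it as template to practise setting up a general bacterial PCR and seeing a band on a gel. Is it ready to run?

I notice that we keep one fraction and pour the other away. Whenever recovery favours some members of a mixture, the remainder misrepresents the original. Crab dissections suffer from this, since losing a small, hormone-rich piece of an organ can look like hormone release.

Our filter will be selective too. Roughly a tenth of coastal prokaryotes go through, 9-15% with this material, and they are smaller cells with a different mix of taxa. A survey would underrate those groups.

But that only harms a claim about amounts or composition, and the students will make neither. Any bacterial template gives their band, and most of the cells will be on the filter. I will approve the plan as written, with one cartridge, the usual extraction, and the filtrate discarded.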